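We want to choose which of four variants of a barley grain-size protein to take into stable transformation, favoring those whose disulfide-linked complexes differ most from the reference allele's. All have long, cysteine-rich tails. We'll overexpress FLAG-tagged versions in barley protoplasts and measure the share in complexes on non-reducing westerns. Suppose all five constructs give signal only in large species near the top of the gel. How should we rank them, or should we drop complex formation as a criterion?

Keep the criterion for now. Those lanes would all score 100% oligomer, which gives you nothing to rank. An overexpressed, cysteine-rich protein can run this way while concealing a difference that partial reduction reveals. Whether your barley variants do so takes a pilot to find out.

1. Keep the tag at the same end of every construct, since its position can change the band pattern. Adjust plasmid amounts until expression matches.

2. Split each sample and lyse it without glutathione or other reductants, adding the thiol blocker N-ethylmaleimide (NEM) to one half. As a starting recipe, borrow the one used for bacterial preparations: 100 mM at lysis and 50 mM in any washes, at pH 7.5. Remove excess NEM afterward, because it consumes β-mercaptoethanol (β-ME).

3. Equalize protein concentrations and treat aliquots of each half with 0 or 4% final β-ME. Fix one time and temperature for all tubes, and don't count on complexes surviving a boil in reductant.

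4. Load equal amounts on 10% SDS-PAGE, with the untreated lanes well away from the others because β-ME diffuses. Transfer the entire gel, wells included.

5. If NEM increases monomer, keep using it. If the blocked, non-reduced lanes already contain a mixture of forms, compare those. Otherwise, use 4% if it gives a mixture, go lower if it leaves only monomer, and go higher if it leaves only oligomer. If no dose moves the signal, suspect aggregation.

6. Run all five constructs under the one chosen condition, using independent transfections. Giving each variant its own dose would destroy the comparison.

7. Calculate oligomer/(monomer + dimer + oligomer) for each lane. Under partial reduction, this measures oligomer remaining after treatment, so describe it that way rather than as the fraction assembled in cells.

Take forward the variants whose values differ most, and most consistently, from the reference allele's.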